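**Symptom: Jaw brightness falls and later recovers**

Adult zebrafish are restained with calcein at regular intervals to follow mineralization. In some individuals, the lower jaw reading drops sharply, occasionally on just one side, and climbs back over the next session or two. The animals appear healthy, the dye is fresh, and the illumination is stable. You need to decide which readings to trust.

Such traces can arise when breeding tubercles shed their dead, calcein-stained keratin caps. This skin signal vanishes within a day and reappears after 7–14 days, so even the high readings may misrepresent bone. Background subtraction will not fix it.

**Remedy:** Locate the cones using reflected light and a lateral view. In confocal stacks, remove the epidermal layer before projecting. In widefield series, exclude all sites that ever carry tubercles, including their halos, from every time point. Remeasure the whole series, and check any remaining dips against histology or micro-CT.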